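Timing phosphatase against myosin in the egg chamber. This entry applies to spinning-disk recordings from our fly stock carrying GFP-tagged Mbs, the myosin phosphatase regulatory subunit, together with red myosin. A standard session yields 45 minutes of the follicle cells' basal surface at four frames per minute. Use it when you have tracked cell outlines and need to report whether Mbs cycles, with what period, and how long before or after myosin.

The size and position of the measured region matter most. Mbs moves toward the myosin patch during a pulse while its basal total stays nearly constant. A mask over most of the cell, even one excluding junctions, balances that gain against losses elsewhere.

1. Register each cell on its centroid, so that drift does not carry the patch out of your region.
2. Average the myosin channel over time and find the brightest medial patch. Ignore Mbs here, so that the signal under test cannot bias placement.
3. Draw a small square inside the patch's half-maximum contour, away from junctions. This excludes the areas losing Mbs.
4. Try several sizes in a few cells, because no optimum is established and these placement rules are starting points. Take the smallest with a stable delay and apply that rule throughout.
5. Lock the square relative to the cell, because picking bright pixels afresh in every frame can manufacture correlation. Only traveling pulses call for a moving region.
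6. Measure both channels in the square and in the complete basal outline. Correct bleaching and divide each trace by its mean, so that their amplitudes are comparable.
7. Read the period from the local trace's first autocorrelation peak beyond zero, which marks one repeat. Expect about six to seven minutes.
8. Find the τ that maximizes corr[myosin(t), Mbs(t + τ)]. Positive τ means Mbs is later. Report phase as 360° × delay / period to compare cells with different periods.
9. Repeat for the complete outline, because the contrast carries the interpretation. Cycling only in the square suggests redistribution, while cycling in both suggests arrival from outside the plane.
10. Confirm that larger squares weaken the oscillation and that the surroundings dim as the patch brightens, as redistribution predicts.
11. Run an inert fluorophore to expose contraction or focus artifacts, and compare antibody staining across pulse stages to check that endogenous Mbs behaves like the tagged protein.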